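The fly technique MARCM exists to make selected cells glow, using a repressor to black out the rest. In larval eye preparations, one nerve can glow regardless, for reasons unknown, and pass for a selected cell's wayward fibre. The general hazard is that an exception to "off" looks like data.

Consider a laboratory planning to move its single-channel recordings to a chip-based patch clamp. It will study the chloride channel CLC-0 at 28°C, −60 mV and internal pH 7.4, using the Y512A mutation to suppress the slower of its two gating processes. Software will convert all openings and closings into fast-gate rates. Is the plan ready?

Although the mechanisms are unrelated, the mutation enjoys the same unchecked trust as the repressor. Any slow closure that escapes would, like the nerve, join the count, making the fast gate seem reluctant to open.

At this voltage and pH, Y512A ordinarily still closes its slow gate about once a second, sometimes for under 200 milliseconds, blending with fast closures. The warm chip may alter those figures, so check a pilot record for an excess of long zero-current intervals. Fit the time constant of the brief ones, and have the software omit any interval over five times longer, transitions included. The customary cutoff is 50 milliseconds, but set it afresh at 28°C.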